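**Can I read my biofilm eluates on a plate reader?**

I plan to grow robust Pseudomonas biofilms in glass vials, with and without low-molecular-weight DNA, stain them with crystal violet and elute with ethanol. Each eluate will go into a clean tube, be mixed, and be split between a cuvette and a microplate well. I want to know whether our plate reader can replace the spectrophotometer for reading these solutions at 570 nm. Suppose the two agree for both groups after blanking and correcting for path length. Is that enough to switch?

**Best answer**

Yes, that is enough.

There is a problem with these biofilms when the ethanol reading is used to judge attachment. In robust Pseudomonas biofilms on glass, growth with low-molecular-weight DNA increases the dye that ethanol leaves in the vial, while the ethanol reading stays close to that of controls. Someone asking whether DNA changes attachment therefore needs a second elution with acetic acid.

In your comparison, however, both instruments receive portions of the same mixed solution. Elution is over before you split the sample, so whatever stayed on the glass, and whatever held it there, cannot favor one instrument over the other. Dissolved dye is exactly what you want to measure, and absorbance measures it.

Carry on as planned. Blank each instrument with ethanol, read the paired portions at 570 nm, correct to a common path length, and compare the pairs across your working range. With the agreement you describe, move your ethanol readings to the plate reader.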